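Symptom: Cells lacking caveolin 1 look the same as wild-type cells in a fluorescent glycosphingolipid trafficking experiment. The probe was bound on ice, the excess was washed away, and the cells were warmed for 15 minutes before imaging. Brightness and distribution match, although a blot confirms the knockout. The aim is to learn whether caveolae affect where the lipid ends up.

Likely cause: Caveolae are a slow, minor route, so missorting takes hours of lipid excess to show. Extending the chase supplies no more lipid.

Fix: Keep 5 µM albumin-complexed BODIPY-lactosylceramide on the cells for 3 hours at 37 °C. Wash, chase for 1 hour, and image live with LysoTracker. Expect lysosomal puncta in knockouts and a perinuclear pool in wild-type cells. Retain the 15-minute sample as a control that should match. The evidence comes from mouse fibroblasts and other labs' results vary, so verify this in several clones.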